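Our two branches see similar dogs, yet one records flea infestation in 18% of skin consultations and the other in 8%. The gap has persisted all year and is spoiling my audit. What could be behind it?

Most likely the branches detect or record fleas differently, since a steady gap between similar dogs usually reflects habit. I'd consider these in order.

1. They may define a case differently. One may code flea dirt or suspected flea allergy as infestation, while the other requires live fleas or leaves it in free text. Agree one definition and recode.
2. One may look harder or use a different test. Routine combing with a wet-paper test finds much more than parting the coat. Paper also tends to catch traces of flea dirt that microscopy misses, so ask whether the 8% branch relies on slides alone. Standardise the method and time spent: put half the debris on wet blotting paper, read after ten minutes' drying, examine the rest in liquid paraffin and count either positive. Keep bloody crusts out, as they also stain paper.
3. The denominators may differ. Counting ears, lumps and repeat visits as skin consultations dilutes the rate. Use first presentations only, with each dog counted once.
4. The difference may be real, through health plan uptake, products used or cats at home. Compare preventive sales, and target owner advice if cover is poorer.

Check the counts first, because with only 100 consultations per branch this gap is borderline, whereas with several hundred, chance is unlikely. Then read about 50 records from each branch, noting whether the dog was combed, how the debris was tested, what was found and how it was coded. Split the results by clinician too, as one person can drive the whole gap.

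If that doesn't explain it, have both branches use the same check for two or three months. A gap that survives is probably real, and either outcome is a useful audit finding.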